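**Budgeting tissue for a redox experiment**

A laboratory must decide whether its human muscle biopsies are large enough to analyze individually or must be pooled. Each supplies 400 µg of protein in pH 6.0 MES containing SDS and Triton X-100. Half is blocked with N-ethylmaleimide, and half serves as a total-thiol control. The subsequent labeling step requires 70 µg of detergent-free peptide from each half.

The decision depends on the recovery assumed for cleanup. With SP3, or ethanol-driven capture on carboxylate magnetic beads, budget for about 90% binding directly from this buffer. No pH adjustment is needed for either half. A planner reasoning from electrostatic repulsion or native protein solubility might assume that most protein escapes, and pool biopsies needlessly. Denatured protein binds well, probably through aggregation in ethanol.

Each 200 µg portion, sheared and in 200 µl, is mixed for five minutes with 40 µl of beads at 50 µg/µl. It is then shaken for five minutes with 400 µl of absolute ethanol, separated magnetically, washed twice with 80% ethanol and digested on the beads.

Required input equals required peptide mass divided by overall yield. Since washing, digestion and elution add losses, allow an overall yield near one half. Here, 70/0.5 gives 140 µg, comfortably below the 200 µg available, so plan on individual analysis.

These estimates rest on limited evidence. Measure unbound protein and peptide yield on spare tissue before committing the biopsies.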